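Whole-mount RNA staining is meant to show where genes are active. In tadpole tails, however, reagents readily enter the rod-like notochord only while it is cut open. Healed tails can therefore look negative although the RNA is present.

Collagen IV staining is meant to outline brain vessels, but often misses stretches densely wrapped by astrocyte cells, possibly through poor antibody entry. In each case, a covering can bias every specimen in the same direction.

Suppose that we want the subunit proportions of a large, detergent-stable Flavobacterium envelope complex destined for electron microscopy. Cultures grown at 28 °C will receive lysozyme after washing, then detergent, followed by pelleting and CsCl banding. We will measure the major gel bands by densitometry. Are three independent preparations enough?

Every preparation relies on a reagent crossing a barrier, and replication cannot average away a shared failure of access. The outer membrane acts as the wrapping here, and peptidoglycan is the hidden substrate. Its remnants probably tether OmpA-like proteins, which copurify and can match subunits in size. Three gels could agree on false proportions.

Settle the purification before counting replicates. Lyse with detergent, clarify and pellet at 140,000 × g. Resuspend in detergent buffer containing 0.5 mg/mL lysozyme and 5 mM EDTA, hold at 37 °C for 15 minutes, and pellet again before banding. As the evidence is qualitative, pilot both orders on one culture. Begin replicates once mass spectrometry shows that true subunits dominate.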